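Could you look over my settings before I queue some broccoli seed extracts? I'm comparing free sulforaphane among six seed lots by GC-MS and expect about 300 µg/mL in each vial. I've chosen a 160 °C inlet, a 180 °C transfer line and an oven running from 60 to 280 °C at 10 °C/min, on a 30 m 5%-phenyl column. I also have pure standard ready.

Change the oven first: pause it at 150 °C until the sulforaphane peak has finished, then heat to 280 °C. Your cool inlet cannot prevent decomposition during minutes inside a hot column. Use 225 °C with a 20:1 split, which typically loses less than 1%, and return the transfer line to 250–290 °C. Before queuing the seeds, run your standard and examine the whole m/z 113 trace for 3-butenyl isothiocyanate, the decomposition product. Even if its early peak is tiny, a broad hump with its spectrum just before sulforaphane means you should elute cooler.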